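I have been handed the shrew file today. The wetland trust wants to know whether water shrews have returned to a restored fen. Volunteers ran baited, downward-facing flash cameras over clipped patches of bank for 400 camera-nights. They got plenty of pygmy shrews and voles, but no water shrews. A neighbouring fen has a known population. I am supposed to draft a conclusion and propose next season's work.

I should find out how well this rig detects water shrews at the neighbouring fen before concluding anything. The pygmy shrews are persuasive because they are both related and smaller, but they only prove that the cameras fire. A water shrew might live beside a station and seldom walk under it.

First I'll look for detection data from occupied sites with this exact setup. Failing that, I'll alternate cameras and box traps on the same grids next door, with the permits and frequent checks that shrews need. Camera bait must come out during trapping so that it doesn't compete.

For each method, my nightly rate p will be independent water shrew detections divided by working trap-nights. I'll require ten-minute gaps between camera events, or one lingering animal will inflate it.

Then comes the number that decides my conclusion: P = 1 − (1 − p)^400, the chance that the volunteers would have detected a similar population. Next season's effort, for a chosen probability C, is ln(1 − C)/ln(1 − p).

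My count may be small, so I'll redo both calculations at its 95% Poisson limits, and again with doubtful shrew images included. I am also assuming constant, independent detection. Recaptures, patchy use of the banks or a thin colonising population would all make me overconfident, which argues for several stretches of bank and several sessions.

I must also check whether voles are filling traps or monopolising cameras, since crowding could change which method is better.

Other labs have had mixed results with such comparisons, and I can't assume cameras are poor for this shrew. The neighbouring fen is my check. I'll give the trust P alongside the blank result. If it is low, I'll call the survey inconclusive, claim neither absence nor rarity, and propose whichever method detects water shrews better.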